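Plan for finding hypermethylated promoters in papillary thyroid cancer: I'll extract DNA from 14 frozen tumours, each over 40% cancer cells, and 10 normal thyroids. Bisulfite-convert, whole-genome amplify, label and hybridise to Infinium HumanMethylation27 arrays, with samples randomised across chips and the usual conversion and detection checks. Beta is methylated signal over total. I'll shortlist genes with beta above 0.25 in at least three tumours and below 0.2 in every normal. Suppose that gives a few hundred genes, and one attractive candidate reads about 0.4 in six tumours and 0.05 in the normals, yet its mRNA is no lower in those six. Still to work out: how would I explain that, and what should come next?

If this candidate proved to be a false lead despite clean controls, one unseen step would be the inference from one or two probed CpGs to a whole promoter. Conversion and detection checks cannot test that. However, a rise from 0.05 to 0.4 in six tumours far exceeds ordinary array noise, and neighbouring island CpGs usually change together. Amplification does not erase the information, because bisulfite has already converted it into sequence. Imperfect quantification could shift borderline calls, but is unlikely to have created this one.

The more vulnerable inference is that methylation must lower expression. Cancers often methylate promoters that are already silent or barely active in the normal tissue, particularly Polycomb-repressed genes, leaving little mRNA to lose. Alternatively, a beta of 0.4 leaves many unmethylated copies, and transcription from stromal cells, a spared allele or another promoter could mask repression. That matters mainly if the gene is appreciably expressed.

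The likeliest explanation is therefore real methylation that is a passenger event, and the screen remains sound for finding hypermethylation. The first follow-up is to check absolute expression in normal thyroid, followed by targeted bisulfite sequencing across the active start site in the same samples. If the gene is already off, it is a possible marker but a weak candidate driver. If it is well expressed, promoter-specific transcript assays and in situ staining can reveal loss confined to cancer cells. Genes showing both methylation and reduced expression should take priority for demethylation and functional experiments.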